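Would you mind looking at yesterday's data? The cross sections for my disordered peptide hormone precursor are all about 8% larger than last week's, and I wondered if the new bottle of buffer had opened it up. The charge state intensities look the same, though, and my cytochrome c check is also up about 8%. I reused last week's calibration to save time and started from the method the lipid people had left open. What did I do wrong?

Almost certainly you applied last week's calibration to data acquired with different mobility settings. Cytochrome c moving by the same 8% points to the measurement, and a protein that had really opened up would usually shift towards higher charge states too. The buffer is very unlikely to be responsible.

Assuming this is a travelling wave instrument, the calibration only holds for the conditions under which it was acquired. Compare the settings stored in the two weeks' raw files, starting with wave height and velocity, including any ramps. A lower or faster wave lengthens arrival times, which the old calibration reads as larger cross sections. Next check the mobility and helium gas flows and the actual pressure readbacks, since higher pressure does the same. Then check the transfer settings and timing delays. The lipid method may also have harsher cone, trap and bias voltages, which can unfold ions, but that would usually change the peak shapes and affect some charge states more than others.

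The quickest test is to load last week's method, let the pressures settle for half an hour or so, and run cytochrome c. If it returns to within about 2% of its usual value, you have your answer. If it stays high, check the gas supply and pressures, and confirm that you processed both sets with the same calibration file and helium or nitrogen reference values.

You may well be able to rescue yesterday's data. Run your calibrants under exactly yesterday's settings and pressures, reprocess, and see whether yesterday's cytochrome c comes right, keeping it out of the fit. Don't just divide by 1.08, because the calibration is nonlinear. If the voltages were harsher, rerun the precursor, since recalibration cannot undo unfolding.

For next time, save your own named method, calibrate each session and work up cytochrome c before starting samples. The calibrant files take only a few minutes to collect.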